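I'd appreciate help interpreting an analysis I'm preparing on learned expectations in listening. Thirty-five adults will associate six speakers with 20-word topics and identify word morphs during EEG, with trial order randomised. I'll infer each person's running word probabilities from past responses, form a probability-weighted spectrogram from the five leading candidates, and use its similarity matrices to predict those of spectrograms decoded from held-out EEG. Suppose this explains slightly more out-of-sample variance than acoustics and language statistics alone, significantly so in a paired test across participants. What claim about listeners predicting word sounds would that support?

Let's start with what goes into the predictor. We use only past responses to estimate what a listener expects, turn that into a sound pattern, and ask whether it helps explain held-out neural data. The current response cannot leak into its own prediction, and an extra predictor earns no automatic advantage out of sample.

We might worry about keeping five of twenty words. The discarded words carry the smallest weights, and averaging them mostly adds a blurred, generic spectrum. If the probabilities are concentrated, we lose little. If they are flat, we get a noisier approximation, which would usually weaken the gain. To overturn the result, truncation would have to create a match to the EEG that the fuller expectation lacks, and that is unlikely with a cutoff fixed beforehand. We could repeat the fit with ten and twenty candidates, but we shouldn't conclude that listeners entertain exactly five.

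We might also wonder whether slow EEG drift resembles the slowly changing probabilities. That would require drift to survive spectrogram decoding and track the particular pattern of expected sounds. Randomised order interleaves speakers and words, so neighbouring trials often have quite different expectations, making drift an unlikely main explanation. A small gain is what we would expect anyway, given noisy EEG and a baseline that already contains the sound itself.

So we can make the modest claim: listeners' learned expectations, modelled as probability-weighted word sounds, explain a small but reliable part of the decoded speech representation beyond the acoustics and language statistics included. That supports an account in which listeners predict the sounds of likely words. We should report the size of the gain and keep to that scope, since added variance alone does not establish that the sounds were activated before word onset, that the code is exclusively acoustic, or whether expected features are enhanced or subtracted.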